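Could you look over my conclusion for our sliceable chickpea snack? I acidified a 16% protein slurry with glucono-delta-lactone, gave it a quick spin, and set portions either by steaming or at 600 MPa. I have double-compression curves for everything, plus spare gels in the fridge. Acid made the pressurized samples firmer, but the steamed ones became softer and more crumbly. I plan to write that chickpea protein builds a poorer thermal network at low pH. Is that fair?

Compression force depends on a gel's flaws as well as its network. Acid can turn a concentrated slurry into a weak gel that keeps its bubbles through a quick spin. Steaming merges them into voids while pressure shrinks them, which could produce your contrast.

Start by slicing and photographing spare gels from every treatment. Then measure their storage modulus, G′, at 1 rad/s with a roughened plate, staying within the linear range found by a strain sweep. Voids generally disturb this gentle measurement less than they disturb fracture.

If the acidified steamed gels keep their G′ but have larger holes, suspect defects. If G′ also drops and the slices are solid, your conclusion becomes plausible.

On the next batch, check the slurry before setting. A loss modulus below G′ warns that it may hold air. Try degassing before gently adding the acidifier, and see whether holes diminish and hardness returns. That control is unvalidated, and coarse aggregation could also soften chickpea gels, so check both outcomes.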